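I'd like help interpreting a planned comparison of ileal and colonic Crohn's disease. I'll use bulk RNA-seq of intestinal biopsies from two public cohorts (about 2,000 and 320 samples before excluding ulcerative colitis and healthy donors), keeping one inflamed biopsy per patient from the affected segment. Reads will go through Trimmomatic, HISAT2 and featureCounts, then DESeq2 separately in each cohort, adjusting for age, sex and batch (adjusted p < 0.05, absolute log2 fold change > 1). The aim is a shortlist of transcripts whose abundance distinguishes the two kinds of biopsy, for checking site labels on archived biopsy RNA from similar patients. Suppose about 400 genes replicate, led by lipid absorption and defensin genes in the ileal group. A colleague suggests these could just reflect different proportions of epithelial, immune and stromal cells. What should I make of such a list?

Your colleague is probably right that cell mixture contributes, since bulk RNA-seq reflects both which cells are present and what each expresses. Ileum has villus enterocytes that absorb fat and Paneth cells that make alpha-defensins, so your leading genes are just what its anatomy predicts. That would matter if you were claiming altered regulation within cells, or distinct disease mechanisms. For identifying a biopsy's origin, though, a consistent difference in cell content is useful signal, and adjusting it away would weaken your markers.

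Mixture would hurt only if it varied enough within a site to make ileum and colon overlap. Ulceration can strip ileal epithelium and lower absorptive transcripts, while chronically inflamed colon can acquire Paneth cells and express DEFA5 and DEFA6. These changes could confuse individual samples, especially on a defensin-only panel. They are unlikely to erase the overall separation, because the strongest regional markers typically differ by tens of times or more, and your genes will already have replicated in inflamed tissue from two cohorts.

I would therefore treat the list as a sound set of candidate site markers, largely reflecting normal regional identity, which is what you need. Choose perhaps 10 to 20 well-expressed genes with little overlap between individual samples, covering both directions. Good candidates, if they appear, are FABP6, APOA4 and APOB for ileum, and SATB2, CA1 and HOXB13 for colon, bearing in mind that HOXB13 favours distal colon. Select the panel and threshold in the larger cohort alone, measure accuracy in the smaller one, and confirm it on a few securely labelled archived samples. Treat biopsies low in both marker sets as indeterminate, and flag those with a clear opposite-site profile as probable labelling errors.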